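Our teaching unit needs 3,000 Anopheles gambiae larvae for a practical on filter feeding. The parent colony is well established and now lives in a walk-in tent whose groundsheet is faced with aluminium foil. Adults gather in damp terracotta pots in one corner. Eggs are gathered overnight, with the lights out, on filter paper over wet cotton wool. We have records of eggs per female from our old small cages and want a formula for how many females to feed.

Follow an egg from female to classroom. It must be laid, land on the paper and hatch. If n fed females each lay e eggs, a share p lands on the paper and a share h hatches, the supply is n × e × p × h. Hence:

n = 3,000/(e × p × h).

Borrowing the small-cage yield assumes that p stays near one. In a dark tent it may not, because females often lay on reflective metal, perhaps taking it for water. Halving p would double the females required.

Improve p before enlarging the colony. Two to three days after feeding, move the dish next to the pots before dusk and shine a weak, cool light on it continuously through the night, avoiding the foil. Leave the room schedule alone.

Experience with this technique is limited, so try nights with and without it. Scale up counts from precleaned groundsheet squares, and take p as paper eggs over paper plus groundsheet eggs. Estimate h from about 200 eggs after three days; 0.85–0.90 is attainable.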